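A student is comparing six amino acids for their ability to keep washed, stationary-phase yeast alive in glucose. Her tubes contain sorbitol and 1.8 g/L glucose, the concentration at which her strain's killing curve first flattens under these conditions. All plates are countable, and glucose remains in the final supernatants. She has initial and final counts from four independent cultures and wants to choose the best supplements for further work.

She can rank the supplements directly from the counts she has. For each tube, survival is the final number of colony-forming units divided by the initial number. Protection is log10(survival with amino acid / survival without it), using tubes from the same culture. She should average the four values for each supplement and attach a confidence interval. A score of 1 means tenfold better survival.

Such rankings can mislead when the sugar concentration is far above that needed for maximal killing. The customary 2% glucose, or 110 mM, may kill no more cells than a tenth as much, yet make a powerful protectant look useless. A screen conducted only there needs repeating at the lowest fully effective dose.

Here, however, 1.8 g/L is 10 mM and already marks the beginning of her strain's plateau. The countable plates show that this plateau is not a detection limit, and the residual glucose excludes exhaustion. She therefore takes the highest-scoring amino acids forward to routine confirmation, stating the glucose and supplement concentrations with her ranking.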